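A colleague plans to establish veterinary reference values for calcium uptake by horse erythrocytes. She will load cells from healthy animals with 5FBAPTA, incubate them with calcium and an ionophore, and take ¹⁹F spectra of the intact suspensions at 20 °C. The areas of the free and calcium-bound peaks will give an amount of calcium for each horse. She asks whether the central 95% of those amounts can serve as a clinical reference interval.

Before recruiting horses, she should find out whether two peaks hold all the signal. That means recording one washed, partly calcium-loaded horse lysate at both 20 and 37 °C, with an intensity reference and equally good signal-to-noise. She should look for a broad peak that raises the bound fraction on warming and grows when a little calcium is added.

In human red cells, calcium entry produces such a peak near 7.3 ppm, visible at 37 °C but not at her chosen temperature. It carries about a third of the calcium-dependent signal in warm lysates. If horse cells behave similarly, her reference limits would rest on an incomplete integral.

Unless the check clears her two-peak plan, she should wash every sample in calcium-free saline, freeze and thaw it, and collect fully relaxed spectra at 37 °C. With areas F (0 ppm), B (5.9 ppm) and P (7.3 ppm), chelated calcium is total chelator times (B + P)/(F + B + P). This estimate may or may not lie nearer the true content, so the interval should state its calculation. I recommend holding recruitment until she has run that lysate.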